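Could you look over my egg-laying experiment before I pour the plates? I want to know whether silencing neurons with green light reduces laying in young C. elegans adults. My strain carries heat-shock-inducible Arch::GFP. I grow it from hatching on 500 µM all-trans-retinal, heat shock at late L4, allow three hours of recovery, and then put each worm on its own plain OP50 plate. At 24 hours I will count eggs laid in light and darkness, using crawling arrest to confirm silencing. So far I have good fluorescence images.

Put retinal on those individual plates too. As planned, you should expect essentially no arrest, and unchanged laying would tell you little. Free retinal seems to become inadequate within about 6 hours of withdrawal, but Arch takes about 12 hours after induction to reach full effect. Your worms would lose the cofactor before most of the protein could bind it, and they would glow just as brightly.

Seed the plates with bacteria containing 500 µM retinal. Heat shock at 37°C for 30 minutes, then keep the worms on those plates at 20°C in darkness. At 24 hours, move them to plain counting plates if you wish, since bound retinal lasts at least another day. Confirm arrest with 550 nm light at 11–16 mW/mm².

Include a group that stays on retinal and one that never receives it, the latter also revealing effects of light alone. Any batch already on plain plates can be rescued with 3 hours of feeding at the 24-hour mark. These timings rest on limited locomotion evidence, so verify them in your strain.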